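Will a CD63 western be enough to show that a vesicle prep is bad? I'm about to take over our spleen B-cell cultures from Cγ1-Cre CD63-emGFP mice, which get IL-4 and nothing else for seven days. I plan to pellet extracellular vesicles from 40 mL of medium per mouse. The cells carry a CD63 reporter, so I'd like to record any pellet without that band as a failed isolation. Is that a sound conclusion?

No, you could be discarding usable preps. Even with the reporter, pellets from these cultures don't reliably show CD63 or CD81 after IL-4 alone. They do reliably show CD9. You get all three strongly with LPS plus IL-4, where better reporter induction probably helps CD63. Switch to CD9, and put cell-free medium through the same incubation and spin to check for serum background. Load an equivalent volume next to your sample. If the two bands look alike, CD9 can't qualify that prep. If yours is clearly stronger, keep it, with or without CD63.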